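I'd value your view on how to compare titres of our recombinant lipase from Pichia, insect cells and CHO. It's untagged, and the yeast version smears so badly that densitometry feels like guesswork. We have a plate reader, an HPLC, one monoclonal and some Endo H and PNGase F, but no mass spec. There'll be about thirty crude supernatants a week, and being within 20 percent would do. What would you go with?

I'd use a plate-based activity assay for the weekly samples, calibrated to mass once for each host. It sidesteps the smear, thirty supernatants take a couple of hours, and 20 percent is realistic.

Start with 0.5 to 1 mM p-nitrophenyl octanoate in 50 mM Tris, pH 7.5 to 8, with about 0.5% Triton X-100 and any cofactor your lipase needs. Add 20 microlitres of diluted supernatant to 180 of substrate and follow 405 nm for ten minutes at a fixed temperature. Run two dilutions in duplicate and use the initial rates. Subtract matched spent medium from non-expressing cells, since host esterases and serum contribute, and put a frozen reference aliquot on every plate. Dilute acidic Pichia samples well in buffer, because nitrophenol's colour is very sensitive to pH.

The calibration matters because activity per milligram can differ between hosts. Take two or three good supernatants from each, denature them and digest with PNGase F, which should collapse the smear. Endo H works for Pichia but misses complex CHO glycans and many insect ones. Quantify on a Coomassie gel against purified lipase, or BSA if relative titres are enough. Include an enzyme-only lane, as PNGase F runs near 35 kDa, close to many lipases. If bands are faint or crowded, blot the digests with your monoclonal against an identically digested dilution series. Either way, you get a conversion factor for each host.

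If you blot, first compare equal loads of digested and undigested lipase. PNGase F converts glycosylated asparagines to aspartate, which may weaken or abolish binding if the epitope spans one. If the signal fades while the stained band remains, calibrate by Coomassie on concentrated samples, or try Endo H for Pichia, since it leaves the asparagine intact.

Before relying on the activity assay, spike your reference into each spent medium and look for 80 to 120 percent recovery and agreement between dilutions. Recalibrate after major process changes.

If background activity is too high, or you need to count inactive protein too, make the deglycosylated blot your routine assay, provided the antibody tolerates the digest. Reversed-phase HPLC on a C4 column is better if titres reach tens of milligrams per litre and the peak resolves, and is also worth trying if O-mannosylation keeps the yeast band smeared after digestion.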